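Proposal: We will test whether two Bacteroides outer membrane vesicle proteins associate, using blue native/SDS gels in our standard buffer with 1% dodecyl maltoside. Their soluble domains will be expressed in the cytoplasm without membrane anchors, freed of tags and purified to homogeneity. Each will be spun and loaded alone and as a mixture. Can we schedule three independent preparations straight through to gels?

Review: Tag-driven binding is the standard concern, and removing the tags answers it. The schedule also assumes that a detergent-containing sample needs nothing beyond a spin. That can fail when extraction carries a protein's surroundings into solution with it. Extracts of whole vesicles can smear and mask complexes, perhaps owing to their lipid, and would merit time for a trial of ultrafiltration washes.

These samples, however, contain no dissolved vesicles. The proteins are made in soluble form and purified, so neither bulk lipid nor any other vesicle constituent accompanies them. No washing trial needs to be budgeted. Schedule the three preparations as proposed, add dye just before loading, and look in each mixture for aligned spots shifted from the positions of the separate proteins.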